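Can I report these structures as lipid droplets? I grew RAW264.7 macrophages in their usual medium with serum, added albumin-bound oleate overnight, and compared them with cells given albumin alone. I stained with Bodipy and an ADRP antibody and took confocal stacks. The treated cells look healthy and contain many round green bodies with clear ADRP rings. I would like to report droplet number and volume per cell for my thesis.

A hasty verdict that ADRP rings cannot be trusted would leave perfectly ordinary droplets unassigned. That worry arises when macrophages take up cargo that may impair lysosomal processing, notably LDL enriched with cholesteryl hemisuccinate. There, ADRP can surround apparently endolysosomal lipid, and each ringed structure needs testing for a LAMP-2 ring. Even that finding has mixed support across labs and may not be general, so anyone using such cargo should check it by co-staining their own cells.

You supplied oleate on albumin. The fatty acid is esterified at the endoplasmic reticulum and packaged into cytosolic droplets without needing lysosomal digestion, and nothing you describe would impair the lysosomes. ADRP is a suitable marker here, so go ahead.

Segment the Bodipy bodies in three dimensions, using the same settings for both groups. Count those with ADRP rings, and sum their volumes within each cell. Split touching bodies where you can, and confirm that the rings vanish when the primary antibody is omitted. Compare with the albumin-only cells across independent cultures, and call the structures lipid droplets.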